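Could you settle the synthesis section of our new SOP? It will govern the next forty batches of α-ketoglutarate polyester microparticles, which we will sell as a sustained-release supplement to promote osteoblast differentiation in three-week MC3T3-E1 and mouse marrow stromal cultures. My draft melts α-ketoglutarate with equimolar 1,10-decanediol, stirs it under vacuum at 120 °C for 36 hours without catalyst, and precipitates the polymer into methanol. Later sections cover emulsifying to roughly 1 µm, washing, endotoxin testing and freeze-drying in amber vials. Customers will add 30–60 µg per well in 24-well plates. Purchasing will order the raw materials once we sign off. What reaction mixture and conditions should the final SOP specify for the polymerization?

The polymerization itself is reasonable. α-Ketoglutaric acid can catalyze its own esterification, vacuum removes water, and omitting a metal catalyst avoids residues. The SOP must name the free acid, since a salt will not behave equivalently. Modest chain lengths are acceptable for degradable particles, and raising the temperature would invite decomposition. Methanol precipitation should remove most unreacted monomer.

The least examined assumption is that the diol is an inert spacer. Hydrolysis releases one diol for every α-ketoglutarate, and no washing can prevent that. With a repeat mass near 284, the proposed dose contains about 0.1 to 0.2 µmol of each, equivalent to 0.2 to 0.4 mM in half a milliliter. Decanediol is amphiphilic enough for membrane effects to be credible at that level. Slow release and medium changes will reduce exposure, but micron particles settle onto cells and can be internalized, delivering diol locally for weeks. A very hydrophobic polyester may also retain much of its payload beyond the early differentiation period. Batches could thus pass every listed check yet fail to promote osteogenesis.

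Shortening the diol addresses both concerns. Octanediol partitions into membranes severalfold less and should give a more readily hydrolyzed polyester that remains insoluble in water. Going much shorter would threaten particle formation and recovery from methanol. Octanediol is somewhat more volatile, which favors a moderate vacuum, but the chemistry is otherwise unchanged. With nothing yet ordered, the substitution costs little against forty batches.

Specify equimolar α-ketoglutaric free acid and 1,8-octanediol, melted and stirred without catalyst at 120 °C under moderate vacuum for 36 hours, then precipitated into cold methanol. Decanediol toxicity is a risk rather than an established defect, and I am moderately confident that octanediol is the better choice. Before sale, confirm three-week viability and mineralization with the first batch at 60 µg per well in both cell types.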